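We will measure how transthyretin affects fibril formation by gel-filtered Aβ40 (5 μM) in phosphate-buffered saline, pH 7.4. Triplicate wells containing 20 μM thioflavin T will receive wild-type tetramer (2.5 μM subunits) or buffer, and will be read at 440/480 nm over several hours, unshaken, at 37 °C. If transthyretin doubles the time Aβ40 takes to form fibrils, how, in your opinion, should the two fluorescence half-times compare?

Thioflavin T reports amyloid generally, so it is worth asking whether transthyretin could contribute fibrils of its own. That would require tetramer dissociation and monomer misfolding, which for the wild-type protein are usually driven by acidification and days of incubation. At 2.5 μM subunits, pH 7.4 and 37 °C, several unshaken hours should produce negligible transthyretin amyloid. Any small, steady signal from dye bound to native tetramer drops out when each curve is normalised between its baseline and plateau.

The fluorescence rise will therefore follow Aβ40 assembly in both sets of wells. The half-time with transthyretin should be about twice that with buffer.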